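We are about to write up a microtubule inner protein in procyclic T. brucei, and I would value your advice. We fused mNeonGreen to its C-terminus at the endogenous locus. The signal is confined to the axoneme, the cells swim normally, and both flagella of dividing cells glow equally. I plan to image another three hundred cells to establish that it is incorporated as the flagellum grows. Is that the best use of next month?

Spend the month making a second line. C-terminal tagging can abolish a late protein's preference for the old flagellum while leaving it in the axoneme. Loss of the native 3′ untranslated region (UTR) or disturbed binding may be responsible, although the evidence is limited and the mechanism untested. More cells would only describe the same fusion more precisely. Normal swimming says little, since most inner proteins can be individually deleted without slowing cells.

1. Fuse mNeonGreen to the N-terminus, leaving the 3′ UTR intact.
2. In both lines, image cells with two kinetoplasts and one nucleus. Their posterior flagellum is the new one.
3. Calculate each cell's new-to-old ratio of background-subtracted intensity per micrometre, and graph it against new flagellum length for each line.
4. If both lines sit near one, your interpretation is supported. If only the N-terminal line falls well below one, suspect late addition.
5. Settle any conflict by staining wild-type cells with a specific antibody, because N-terminal tags can also interfere.

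Until then, claim only that your fusion can enter growing axonemes.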